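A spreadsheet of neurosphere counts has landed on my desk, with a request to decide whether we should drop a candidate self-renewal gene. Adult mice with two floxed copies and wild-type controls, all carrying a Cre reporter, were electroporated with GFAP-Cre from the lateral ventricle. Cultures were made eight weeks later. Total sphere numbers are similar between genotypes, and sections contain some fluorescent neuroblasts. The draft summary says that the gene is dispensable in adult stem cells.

The usual reading is that equal counts mean a dispensable gene, but that assumes the sphere founders received Cre. They almost certainly did not. Adult ventricular electroporation mainly hits the ependymal layer, and neither this promoter nor this chase gets around that. Those cells can make a few neuroblasts, so the sections do not reassure me. Even an essential gene could give this spreadsheet.

I will recommend keeping the candidate and repeating the deletion with tamoxifen in floxed GFAP-CreERT2 reporter mice, noting that deeper astrocytes will recombine too. I will pilot about three mice, verify gene loss in labeled spheres, and then compare formation and passaging against tamoxifen-treated controls.

Since the evidence on targeting is limited, I will also check our existing cultures. I will score fluorescence only above a preset sphere size, list the transient 5-10-cell clusters separately, and passage any positives. If none of N spheres is labeled, the approximate 95% upper bound is 3/N, ignoring mouse-to-mouse variation. For now, the summary should say that the gene's role in stem cells remains untested.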